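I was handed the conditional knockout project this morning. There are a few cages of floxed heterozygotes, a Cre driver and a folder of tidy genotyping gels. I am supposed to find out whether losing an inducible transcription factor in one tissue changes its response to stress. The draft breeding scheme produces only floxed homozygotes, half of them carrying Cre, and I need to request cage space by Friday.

That scheme never shows me whether my controls make the protein. Most floxed alleles are fine, but Atf4 MGI:4360510 is reportedly null without Cre, at least in one colony, because its cassette breaks the first splice donor. My gels would miss such a defect, and both groups would be knockouts.

I'll sequence the insertion junctions and intercross the heterozygotes first. Then I'll blot stressed target tissue from Cre-free homozygotes and wild-type siblings, since resting samples could all be blank. Matching bands let me continue. If only wild types respond, I need another allele.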